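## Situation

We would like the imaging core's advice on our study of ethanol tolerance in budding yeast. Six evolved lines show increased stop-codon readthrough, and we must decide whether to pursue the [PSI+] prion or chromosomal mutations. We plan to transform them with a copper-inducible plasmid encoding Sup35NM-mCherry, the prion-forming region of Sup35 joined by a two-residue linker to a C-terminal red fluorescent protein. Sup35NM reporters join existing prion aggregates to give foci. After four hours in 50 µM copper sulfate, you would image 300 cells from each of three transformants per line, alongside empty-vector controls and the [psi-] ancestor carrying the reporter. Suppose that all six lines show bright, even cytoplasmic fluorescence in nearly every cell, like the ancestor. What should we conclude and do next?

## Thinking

Even fluorescence would seem to point toward chromosomal mutations, but that reading holds only if this particular reporter would have formed foci in a [PSI+] cell.

Failed induction cannot explain the result, because the cells are bright, and the empty vector accounts for autofluorescence. Four hours is ordinarily enough for Sup35NM reporters to decorate existing aggregates. Occasional prion loss during transformation is also an unlikely explanation for three transformants from each of six lines.

What remains is the construct itself. Your ancestor shows how it looks without the prion, but nothing shows how it looks with one. A two-residue linker might hinder incorporation, although the flexible M region makes simple crowding less persuasive. Alternatively, the red signal might come from mCherry that lacks the prion domain. As a matter of background knowledge, Sup35NM is susceptible to proteolysis, while mCherry is stable and stays fluorescent when released from a partner. Such a product would fill the cytoplasm evenly whatever the prion state and could drown out real foci. We cannot say this happens with your fusion, but brightness does not exclude it, and imaging more cells would only repeat the error.

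Agreement among all six lines is consequently little comfort, since one blind reporter would give exactly that. The readthrough does not settle matters either, as both the prion and mutations affecting termination can cause it.

We would therefore call the result inconclusive and put the same plasmid into a known [PSI+] strain, ideally a weak variant in your background, under identical induction. Meanwhile, passage the six lines on about 3 mM guanidine hydrochloride, which cures [PSI+] by inhibiting Hsp104, and remeasure readthrough off the drug beside untreated passages.

If readthrough falls heritably to the ancestral level, pursue the prion despite the images. If the known positive also looks diffuse, disregard the imaging and let curing guide you. If it shows foci and your lines retain their readthrough, you can turn to chromosomal mutations with good confidence.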